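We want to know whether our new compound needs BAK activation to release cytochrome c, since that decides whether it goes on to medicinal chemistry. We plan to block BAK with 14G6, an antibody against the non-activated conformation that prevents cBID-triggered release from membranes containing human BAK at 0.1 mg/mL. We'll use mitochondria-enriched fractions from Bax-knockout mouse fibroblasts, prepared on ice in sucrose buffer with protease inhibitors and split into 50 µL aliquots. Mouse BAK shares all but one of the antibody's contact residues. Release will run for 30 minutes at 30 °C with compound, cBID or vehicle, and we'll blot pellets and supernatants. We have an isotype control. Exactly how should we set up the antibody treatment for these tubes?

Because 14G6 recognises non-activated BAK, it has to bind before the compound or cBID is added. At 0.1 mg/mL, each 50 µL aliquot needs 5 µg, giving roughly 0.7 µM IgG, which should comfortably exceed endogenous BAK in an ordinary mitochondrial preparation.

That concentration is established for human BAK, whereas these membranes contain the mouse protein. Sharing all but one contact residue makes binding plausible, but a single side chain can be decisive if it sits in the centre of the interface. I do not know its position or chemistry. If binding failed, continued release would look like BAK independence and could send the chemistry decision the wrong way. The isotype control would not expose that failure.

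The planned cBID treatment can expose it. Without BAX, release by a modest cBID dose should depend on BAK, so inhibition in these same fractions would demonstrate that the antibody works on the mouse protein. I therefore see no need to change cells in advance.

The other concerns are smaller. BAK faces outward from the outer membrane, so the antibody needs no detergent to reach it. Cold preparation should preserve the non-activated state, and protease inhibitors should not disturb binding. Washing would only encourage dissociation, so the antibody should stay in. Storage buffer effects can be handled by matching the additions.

The temperature of the binding step still needs choosing. Preparing membranes on ice does not mean that an antibody will bind them well there. If association with the mouse protein is slow, much of it could still be free when the trigger arrives, and BAK that has unfolded can no longer be captured. A failed cBID control would then be mistaken for a lack of cross-reactivity.

The stated facts cannot establish whether this happens. Experiments with this antibody indicate, on limited evidence so far, that ice suffices for human BAK whereas mouse BAK needs about 30 °C for efficient binding and inhibition. Two cBID tubes, one preincubated cold and one warm, would show the difference.

I would give each 50 µL aliquot 5 µg of 14G6 or isotype and hold it at 30 °C for 30 minutes before any trigger. Compound, cBID or vehicle then goes in, with the antibody still present, for the 30-minute release at 30 °C. My one precaution is to run the cBID and vehicle sets first, looking for specific protection without leakage from the longer warming. I am fairly confident this will block mouse BAK well enough to test the compound.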